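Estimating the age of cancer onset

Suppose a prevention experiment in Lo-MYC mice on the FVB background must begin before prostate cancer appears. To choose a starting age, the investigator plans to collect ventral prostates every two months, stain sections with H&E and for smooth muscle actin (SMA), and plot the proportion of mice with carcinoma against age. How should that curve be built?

Build two curves. Cribriform prostatic intraepithelial neoplasia in these mice often loses almost all its SMA while retaining some basal cells, so counting SMA loss as cancer risks dating onset too early. Add keratin 5 or p63 on adjacent sections. Plot buds entering stroma through SMA gaps as apparent microinvasion. Separately plot unequivocal carcinoma, meaning infiltrating glands without basal cells, confirmed on a deeper section. This scheme is not proven more accurate, and whether a complete SMA gap with surviving basal cells already signals invasion is unsettled. Start treatment before either curve rises.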